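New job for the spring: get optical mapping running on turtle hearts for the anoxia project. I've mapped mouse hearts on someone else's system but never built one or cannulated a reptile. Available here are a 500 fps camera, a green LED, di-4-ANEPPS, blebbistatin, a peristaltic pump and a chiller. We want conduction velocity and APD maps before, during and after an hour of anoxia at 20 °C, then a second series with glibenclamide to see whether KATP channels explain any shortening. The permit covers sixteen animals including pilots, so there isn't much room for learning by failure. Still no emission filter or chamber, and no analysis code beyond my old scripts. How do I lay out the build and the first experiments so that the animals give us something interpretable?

Build and debug without turtles first. Get a 610 nm longpass emission filter, a 530 nm excitation bandpass and a covered, jacketed chamber with pacing electrodes. Validate the optics and scripts on spare mouse hearts.

Allow four pilots, then randomise six to vehicle and six to glibenclamide (10 µM), interleaving the series. Get a reptile physiologist's help with cannulation, and both perfuse and superfuse, since the spongy ventricle feeds largely from its lumen.

Start with 5 to 10 µM dye and blebbistatin, pacing near 0.5 Hz. Use two pilots as oxygenated time controls, and two to test anoxia, measuring bath oxygen and keeping CO2 constant. Map briefly every ten minutes, through an hour's recovery.

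Blebbistatin spares ATP and could mask KATP opening, so confirm shortening before committing the twelve. If it's absent, try gentle mechanical restraint instead.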